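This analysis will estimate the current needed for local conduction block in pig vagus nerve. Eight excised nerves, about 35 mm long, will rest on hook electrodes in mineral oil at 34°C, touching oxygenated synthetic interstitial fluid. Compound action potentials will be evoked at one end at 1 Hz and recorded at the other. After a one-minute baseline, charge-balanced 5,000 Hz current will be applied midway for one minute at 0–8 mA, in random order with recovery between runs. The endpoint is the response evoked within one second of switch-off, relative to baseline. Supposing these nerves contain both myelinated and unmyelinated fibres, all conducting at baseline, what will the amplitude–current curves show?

If these curves looked convincing but gave the wrong answer, where would I look? My first thought is that the 5,000 Hz current could make axons fire, so that the test response shrinks through collision or fatigue. The zero-current runs and recovery between runs would not expose that.

Collision needs impulses still travelling when the test volley arrives. Even at roughly 0.5 m/s, an unmyelinated fibre clears the 17 mm from the middle to either end in about 35 ms. Unless firing persists after switch-off, a test pulse a few hundred milliseconds later meets nothing. Fatigue lasts longer, but to explain a near-complete loss it would have to silence most fibres along their length. Firing is mainly an onset burst at blocking currents, with sustained activity more likely near threshold. That could distort the shoulder of a curve, but is unlikely to explain deepening suppression at higher currents. Stimulating between the blocking and recording electrodes would check that the downstream nerve remains excitable.

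I also wonder whether measuring after switch-off misses the block. Brief kilohertz block can reverse almost immediately, but a full minute at milliampere currents can leave suppression lasting seconds to minutes. I would expect that to be visible here, although the current needed may differ from that needed during application. A fixed test delay will keep the runs comparable.

I therefore expect roughly sigmoidal falls from about 100% of baseline as current rises. The fast myelinated component should fall first, while the slow unmyelinated component should need more current and may be only partly suppressed at 8 mA. I would fit them separately and report their half-suppression currents as measures of block persisting just after one minute of application. Local block is the likeliest explanation, with the absolute currents depending on nerve thickness, electrode contact and shunting through fluid.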